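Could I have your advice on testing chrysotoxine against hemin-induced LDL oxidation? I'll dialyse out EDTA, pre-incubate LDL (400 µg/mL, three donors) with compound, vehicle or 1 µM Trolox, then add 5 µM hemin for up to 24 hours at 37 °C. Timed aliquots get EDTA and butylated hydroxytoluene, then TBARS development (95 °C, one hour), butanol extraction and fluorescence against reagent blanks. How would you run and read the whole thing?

The main concern is oxidation during the hour at 95 °C. EDTA does not remove iron from intact hemin, and chrysotoxine carried into the assay could suppress oxidation there, mimicking earlier protection. However, butylated hydroxytoluene in large excess, roughly 100 µM or more, should leave little for a few micromolar compound to add. You can check by adding chrysotoxine to oxidized vehicle samples at the stop.

Reagent blanks also lack LDL, hemin and compound, so their optical effects will not cancel. These should be small, because diluted 5 µM hemin absorbs little at the measurement wavelengths and a simple bibenzyl should neither absorb nor fluoresce there. Complete time-zero mixtures will show any offset.

I would run it as planned, using freshly dialysed LDL, fresh hemin, matched solvent and a no-hemin control. Sample at about 0, 1, 2, 4, 6, 8 and 24 hours, and read near 530 nm excitation and 550 nm emission against malondialdehyde standards processed identically. Compare lag times within each donor. A concentration-dependent delay or reduction in TBARS, absent with late addition, means chrysotoxine inhibits hemin-induced LDL oxidation. Convergence by 24 hours is compatible with antioxidant consumption, and 1 µM Trolox may give only a modest delay.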